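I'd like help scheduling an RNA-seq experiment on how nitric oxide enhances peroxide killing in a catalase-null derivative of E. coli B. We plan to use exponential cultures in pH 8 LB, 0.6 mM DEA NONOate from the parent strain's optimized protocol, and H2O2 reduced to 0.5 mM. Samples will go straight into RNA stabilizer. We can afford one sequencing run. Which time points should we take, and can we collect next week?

Transcripts changing during handling would be the usual worry, but immediate stabilization covers that.

Your schedule does assume that a concentration tuned in the parent will still produce the phenomenon once the principal target is missing. An agent with several actions, each with its own dose response, offers no such guarantee. The extra amount that once hit the target may now serve only an opposing action.

In K-12, about 0.03 mM donor already halts respiration and so promotes iron-mediated damage. Going to 0.6 mM adds strong catalase inhibition, but NO also protects, possibly by sequestering iron. That may be why catalase mutants show little or no sensitization there. I can only suspect the same in strain B, but you could spend your single run on cells with no enhanced killing, whichever times you chose.

The parent's best dose may hide the very pathway you want, so give next week to a survival pilot with less donor. Start at 0.06 mM with 0.5 mM H2O2. If you have an oxygen electrode, find the lowest dose that stops oxygen consumption and test up to fivefold above it, keeping 0.6 mM for comparison. Include untreated and single-agent cultures, and plate at 15, 30 and 45 minutes. Book the sequencing once you have a dose at which the combination kills more than the separate treatments predict, and sample just before and during the onset of that extra killing.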